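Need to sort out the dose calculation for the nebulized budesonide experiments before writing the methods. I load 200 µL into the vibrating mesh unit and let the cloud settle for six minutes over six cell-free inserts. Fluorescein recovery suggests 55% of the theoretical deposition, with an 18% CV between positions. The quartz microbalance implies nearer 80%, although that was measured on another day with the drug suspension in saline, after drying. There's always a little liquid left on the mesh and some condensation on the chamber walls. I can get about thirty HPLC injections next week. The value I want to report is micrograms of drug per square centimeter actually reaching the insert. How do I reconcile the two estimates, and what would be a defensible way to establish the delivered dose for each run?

I'd report budesonide measured directly on the inserts by HPLC, because neither estimate measures the drug. The microbalance weighs all dried solids, and saline's 9 mg/mL of salt swamps the budesonide. Fluorescein tracks the liquid, whereas suspended particles can be retained by the mesh, so even 55% may be too high.

1. I'll do three independent runs with six cell-free inserts, keeping the 200 µL load and six minutes of settling, and resuspending just before loading.
2. I'll cut out each membrane to exclude wall deposits, extract in a known small volume of methanol, and dilute to match the mobile phase, reading near 245 nm and summing both epimer peaks.
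3. The thirty injections will cover 18 inserts, five standards, one blank, two spiked membranes and four stock or check samples. I'll run the spikes first to confirm recovery and sensitivity, pooling inserts if the signal is too low.
4. Dose is concentration times extract volume, corrected for dilution and recovery, divided by membrane area. Mesh residue and condensation need no further correction.

Each cell exposure will then include one or two cell-free sentinel inserts, corrected for position, with extracts frozen until HPLC time is available. If that's impractical, the microbalance can monitor runs once calibrated against HPLC with the same formulation. Given the 18% CV, I'll rotate positions and report mean µg/cm² with variation within and between runs.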